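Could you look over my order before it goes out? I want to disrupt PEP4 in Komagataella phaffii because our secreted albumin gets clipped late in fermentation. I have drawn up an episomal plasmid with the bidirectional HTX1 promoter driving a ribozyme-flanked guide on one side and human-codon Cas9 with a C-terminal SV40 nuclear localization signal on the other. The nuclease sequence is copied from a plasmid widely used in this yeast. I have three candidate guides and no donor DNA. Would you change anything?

Order it as drawn. The SV40 signal becomes a concern in this yeast when the nuclease is MAD7. Human-codon MAD7 usually edits very poorly with it, and calls for the host's Set7 signal paired with a validated coding sequence. Your nuclease is Cas9, for which human codons plus SV40 is the established working combination, so there is no reason to swap signals. Have the sequence synthesized unchanged, transform each guide plasmid separately, and sequence PEP4 in about ten colonies per guide. Keep a frameshift clone and cure it of the plasmid.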